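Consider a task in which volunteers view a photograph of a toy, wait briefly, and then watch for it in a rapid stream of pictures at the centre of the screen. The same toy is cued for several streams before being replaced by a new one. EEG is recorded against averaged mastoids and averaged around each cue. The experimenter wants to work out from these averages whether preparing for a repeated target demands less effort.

Write late voltage as V = sA, where A is component size and s is its sign. Repetition then gives ΔV = sΔA. A rise therefore fits either a growing positivity or a shrinking negativity. Photographs can produce the latter, so assuming a late positive component would falsely imply mounting effort.

It follows that s must be established first. Inspect Fz, Cz, Pz and the 475–700 ms map with repetitions combined. Sustained frontocentral negativity supports s = −1, provisionally a negative slow wave. Estimate V as that window's signed Cz mean. Because the preceding N2 and N400 also change, measure them separately.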